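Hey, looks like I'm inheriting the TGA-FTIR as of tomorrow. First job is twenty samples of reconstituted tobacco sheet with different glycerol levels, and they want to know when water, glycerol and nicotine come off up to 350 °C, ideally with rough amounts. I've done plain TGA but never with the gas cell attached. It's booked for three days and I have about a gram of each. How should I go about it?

Spend day one on blanks and references, then run ten samples a day, adding repeats where possible. Start with 10 to 20 mg under nitrogen at about 50 mL/min, heating at 10 °C/min to 350 °C. Preheat the line and cell to around 230 °C, purge well and take a background before each run.

Run pure water, glycerol and nicotine (toxic through skin) for reference spectra. Expect water below 120 °C, with nicotine and glycerol overlapping around 150 to 280 °C. Later water comes from decomposition.

Estimate moisture from the first mass loss, and glycerol from its band near 1050 cm⁻¹, calibrated with spiked sheet. Nicotine may be too weak to quantify, so save material for GC.

Keep samples sealed, and run a blank after high glycerol ones, since it lingers. Deposits at cold spots may also absorb nicotine, making it read progressively lower and later. Start with the line and any filter clean, and repeat your first sample every few runs. If nicotine drifts, clean again and rerun the affected samples.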